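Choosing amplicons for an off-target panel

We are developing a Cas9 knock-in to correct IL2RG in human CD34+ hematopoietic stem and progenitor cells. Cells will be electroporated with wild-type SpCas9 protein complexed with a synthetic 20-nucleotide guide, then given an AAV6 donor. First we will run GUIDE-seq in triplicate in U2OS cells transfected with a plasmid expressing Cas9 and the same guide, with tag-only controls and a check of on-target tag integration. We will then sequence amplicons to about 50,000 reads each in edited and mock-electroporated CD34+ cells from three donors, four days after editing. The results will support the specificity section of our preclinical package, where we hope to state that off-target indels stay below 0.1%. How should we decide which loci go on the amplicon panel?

Your panel can only find indels where you put primers, so the main risk is letting the U2OS hit list define everything you examine.

There is a reasonable argument for doing that. Plasmid expression lasts for days, whereas electroporated Cas9 protein is cleared sooner, so U2OS will probably reveal the strong off-targets along with some that are never measurably cut in CD34+ cells. Those extras only cost you amplicons. But longer exposure does not guarantee that every relevant site appears. Protein delivery gives a high initial dose, and a locus that is open in progenitors may be poorly accessible in an osteosarcoma line. U2OS also has a rearranged genome and lacks some of your donors' variants. Even the guide may not be quite identical, since transcription from a U6 promoter often involves an added 5′ G, which can change mismatch tolerance.

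The readouts matter too. GUIDE-seq needs a break to capture a tag, while your claim concerns indels, and sites edited near 0.1% may yield too few tagged molecules to be seen. Triplicates reduce sampling losses, tag-only controls identify background breaks, and on-target integration rules out a failed assay. None of them recovers a site that U2OS consistently fails to report. Nor will 50,000 reads help at a locus you left out.

Sequence-based prediction is a useful complement because it depends on neither chromatin nor tag capture. I expect most predicted sites to be negative, but they are cheap to include, and one real site could overturn your statement. I am confident that this broader panel is more defensible, though I cannot say whether it will find anything extra for your guide.

I would use the on-target locus plus the union of all GUIDE-seq sites above background, even those in a single replicate, and independently predicted sites, whether or not GUIDE-seq saw them. Include predictions with up to three mismatches, or a bulge and up to two, at NGG and NAG PAMs, using a search that allows for common human variants. Check in the mock samples that each amplicon can resolve 0.1% with your DNA input and error rate, and word the claim as applying to the loci tested.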